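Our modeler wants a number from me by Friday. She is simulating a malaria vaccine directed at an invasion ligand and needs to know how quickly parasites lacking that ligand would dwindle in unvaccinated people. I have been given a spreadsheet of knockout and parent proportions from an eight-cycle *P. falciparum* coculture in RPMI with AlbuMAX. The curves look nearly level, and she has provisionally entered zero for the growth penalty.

Her forecast depends on that zero, and the spreadsheet supports it only for AlbuMAX. In human serum, a ligand knockout's cost can approach ten times its AlbuMAX value. Since the odds of knockout to parent halve every ln(2)/s cycles, such an error could turn weeks of persistence into months.

I will mark Friday's value as provisional and request parallel competitions in 0.5% AlbuMAX II and 10% non-immune, compatible serum, sharing base medium and erythrocytes. Each line must first spend two cycles separately in each medium. We will then mix rings equally in replicate wells and measure the knockout fraction p with a calibrated assay, from mixing through eight cycles. Regressing ln[p/(1−p)] on cycle, within the quantifiable range, gives a slope of −s. I will test whether the slopes differ by medium.

The effect is documented too sparsely to borrow a correction factor, so we should confirm ours with another clone, serum pool and blood donor. She should simulate both costs and explore beyond them, because neither medium establishes fitness in people.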